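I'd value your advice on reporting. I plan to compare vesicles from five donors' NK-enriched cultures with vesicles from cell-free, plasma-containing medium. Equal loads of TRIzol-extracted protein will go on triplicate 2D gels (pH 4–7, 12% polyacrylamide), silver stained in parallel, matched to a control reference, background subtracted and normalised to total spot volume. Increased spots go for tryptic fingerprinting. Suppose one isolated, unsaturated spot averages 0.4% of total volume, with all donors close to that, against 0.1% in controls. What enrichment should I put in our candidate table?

Silver stain has a narrow linear range, so the first thing I'd look at is saturation, and your spot is unsaturated. Could separation, staining or matching have produced the difference anyway? An isolated spot is hard to mismatch, parallel staining and normalisation handle overall differences in darkness, and random gel errors would hardly give nearly the same value in five donors run in triplicate. Fingerprinting determines the protein's name and leaves the ratio untouched. So I'm comfortable with 0.4 divided by 0.1. Enter it as approximately fourfold enriched over the medium control, in a column headed normalised spot volume, with both percentages and the spread across donors alongside.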